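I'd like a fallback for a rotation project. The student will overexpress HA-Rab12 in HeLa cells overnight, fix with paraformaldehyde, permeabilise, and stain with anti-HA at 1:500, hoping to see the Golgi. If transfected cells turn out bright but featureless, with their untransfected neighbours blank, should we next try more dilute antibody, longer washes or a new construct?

Ask what the unwanted light would be coming from. When a target exists both on a structure and in the liquid around it, the background can be the target itself. Gentler staining then dims pattern and background together, and washing achieves little once both have been chemically tethered.

Blank neighbours would point that way. Your fixative would have tied down cytosolic Rab12, which can obscure the Golgi-bound portion, and the student might spend the rotation troubleshooting a sound reagent. Switching the HA to the other terminus leaves the same soluble pool.

Move a permeabilisation step ahead of fixation instead. After two washes in chilled acetate buffer, the living cells get 5 minutes on ice in 40 µg/mL digitonin. This lets cytosol escape while leaving internal membranes mostly whole. Rinse, incubate for 5 minutes in fivefold buffer, rinse, and fix as before. Its record across labs is mixed, so have the student verify it against untreated coverslips, with TGN46 to show that the Golgi survives. Should all the HA signal go, try normal-strength buffer for the high-salt step.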